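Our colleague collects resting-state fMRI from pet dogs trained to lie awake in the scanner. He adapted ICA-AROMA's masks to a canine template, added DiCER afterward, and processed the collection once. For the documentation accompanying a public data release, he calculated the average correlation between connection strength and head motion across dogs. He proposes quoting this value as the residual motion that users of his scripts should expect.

Users could obtain quite another value, perhaps with the opposite sign. The ICA begins at a random point, and DiCER amplifies the resulting differences, which persist in whole-cohort statistics. Publishing his seed would merely let everyone reproduce one chance outcome. He should make about ten differently seeded passes through the collection, redoing the ICA, tissue regression, DiCER, filtering and connectivity each time. The documentation should quote the mean and range of the ten separately calculated scores. The size of this variation in dogs is unestablished, and those passes will measure it.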